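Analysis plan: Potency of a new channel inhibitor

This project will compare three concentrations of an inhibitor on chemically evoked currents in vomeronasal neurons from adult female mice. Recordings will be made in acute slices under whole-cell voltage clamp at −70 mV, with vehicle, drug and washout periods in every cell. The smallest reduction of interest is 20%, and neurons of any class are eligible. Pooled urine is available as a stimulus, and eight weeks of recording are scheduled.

The stimulus will be 10 nM 17β-estradiol 3,17-disulfate (E1050), with a planning amplitude of 500 pA and a smallest relevant change of 100 pA. Although 1:100 urine activates more neurons, its 2–4 pA response would put that change at noise level. We will reserve time to screen apical cells, accepting that roughly nine in ten, and possibly far more, will not respond. Because the expected amplitude has little independent support, initial recordings will verify its size and stability. The endpoint will be each responder's 1 − I(drug)/I(vehicle), with recovery confirmed on washout.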